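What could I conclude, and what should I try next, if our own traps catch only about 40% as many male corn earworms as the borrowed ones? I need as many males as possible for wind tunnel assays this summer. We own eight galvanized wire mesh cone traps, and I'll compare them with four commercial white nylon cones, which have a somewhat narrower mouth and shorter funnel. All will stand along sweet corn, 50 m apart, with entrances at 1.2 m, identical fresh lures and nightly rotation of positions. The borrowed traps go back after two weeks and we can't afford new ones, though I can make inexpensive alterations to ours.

Nightly rotation, matched lures and equal entrance heights make location or bait an unlikely explanation for a consistent gap, and 50 m spacing limits interference. A catch of 40%, sustained over nights with plenty of moths, would show that your traps deliver fewer males.

But what would you alter? Colour, mesh, mouth width, funnel length and condition all differ together. White fabric might change the approach at night, a shorter funnel might get more males to the top, and a narrower mouth might reduce departures. The comparison could run perfectly and leave you unable to choose among these, with the borrowed traps gone and two weeks of the flight spent.

Is metal itself the problem? Wire cones ordinarily catch this species well, so I wouldn't assume so. Such a large deficit would make me wonder about gaps around the collectors, since a morning count cannot distinguish males that never entered from males that escaped.

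Could alterations wait until afterwards? You could still compare them against unaltered wire traps, but you would lose the direct measure of whether they close the gap. Having eight traps lets you ask now. Colour and mouth width are cheap to change reversibly, whereas shortening a funnel means cutting equipment you cannot replace. White netting also avoids the odour of fresh paint.

Before starting, leave a counted group of males overnight in each mounted collector. If any escape, seal the gaps or refit the inner cone, and if they stay, leave the collectors alone.

Then use the loan to test remedies from the first night. Keep two wire traps unchanged, cover two with open white netting, fit two with mesh collars matching the commercial mouth, and give two both changes. Rotate these with the four borrowed traps through all twelve positions, comparing catches within nights. This should reveal large gains, though it may miss small ones. Convert all eight to any clear winner, and try a shorter funnel on one only if the nylon traps still lead.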